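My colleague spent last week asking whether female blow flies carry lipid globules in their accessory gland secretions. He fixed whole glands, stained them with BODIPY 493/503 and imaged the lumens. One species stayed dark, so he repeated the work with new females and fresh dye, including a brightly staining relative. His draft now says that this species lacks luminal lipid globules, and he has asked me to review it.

The entry should read unknown, because neither run shows that dye entered the lumen. Wall permeability can differ between relatives, and fresh reagents do not test it.

He should nick the epithelium of additional glands, restain without detergent, and examine retained secretion beside the nick, handling the bright relative identically. Stained globules would overturn his claim. Keeping it requires exposed contents that are negative with BODIPY and a chemically unrelated dye, plus no matching globules under differential interference contrast. How often walls exclude dye is not established, so he needs this direct check.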